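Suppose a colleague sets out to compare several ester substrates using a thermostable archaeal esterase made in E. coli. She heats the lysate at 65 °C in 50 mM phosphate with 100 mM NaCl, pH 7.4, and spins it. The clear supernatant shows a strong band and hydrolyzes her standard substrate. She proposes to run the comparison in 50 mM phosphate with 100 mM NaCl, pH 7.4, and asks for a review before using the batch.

Her plan is sound. The concern with heat enrichment arises when a preparation recovered near neutral pH is moved into acid, where it can largely precipitate, as has been noted in passing for an archaeal reductase. Surviving heat says little about solubility in a different mixture.

Here the assay uses the very buffer, salt and pH in which she recovers the esterase soluble and active, so there is no acidification to worry about. Adding an affinity purification would cost time without addressing any such problem. She should use the heated supernatant and run the comparison as proposed.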